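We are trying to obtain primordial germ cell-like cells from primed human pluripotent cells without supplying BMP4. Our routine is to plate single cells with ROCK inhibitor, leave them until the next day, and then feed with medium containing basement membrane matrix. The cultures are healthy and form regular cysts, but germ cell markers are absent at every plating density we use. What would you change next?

Move the matrix addition to the day of plating, because its timing determines which lineages form. Next-day addition favours epiblast-like or amniotic cysts alone, whereas early addition yields germ cell-like cells beside amnion-like cells.

Two hours after seeding, apply mTeSR with cold-mixed 4% Geltrex and 10 µM Y-27632. Withdraw this ROCK inhibitor 24 hours after seeding, and keep supplying fresh Geltrex medium daily.

Two hours is not a proven optimum, so compare 2, 12 and 24 hours in your line, choosing by the day 3 fraction co-expressing TFAP2C, SOX17 and NANOG.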